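A ligand lying backwards in a modelled receptor looks like a mistake, and drug screeners often keep only models that reproduce the crystal pose. Yet a rejected model can be the best at finding active compounds, possibly because its pocket, once emptied, suits other molecules better.

Genome analysts face a similar loss with SVAs, mobile DNA elements that sometimes carry neighbouring sequence to new sites. Demanding at least 30 carried bases undercounts these events, since real segments can be far shorter. Both rules describe a typical success and then exclude whatever differs from it.

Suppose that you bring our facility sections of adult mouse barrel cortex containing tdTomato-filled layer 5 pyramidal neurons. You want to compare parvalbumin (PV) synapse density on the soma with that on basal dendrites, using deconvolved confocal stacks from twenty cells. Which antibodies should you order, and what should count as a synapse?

Your panel will also set a test that every candidate must pass, and any group rich in atypical members will come out depleted. The customary marker, gephyrin, corresponds to the crystal pose or the minimum length. It happens to be undetectable at a fifth to a third of somatic PV synapses, against about a tenth on dendrites, so your ratio would read roughly 10–25% low.

Order antibodies to PV, synapsin and GABA-A receptor α1 instead. Count a touching PV bouton when it contains synapsin and lies within 0.15 µm of an α1 punctum on the cell's surface in 3D. Because α1 may have gaps too, book electron microscopy on a subset to measure detection in each compartment. Subtract chance appositions, estimated by shifting the receptor channel, and divide each count by its own detection rate.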